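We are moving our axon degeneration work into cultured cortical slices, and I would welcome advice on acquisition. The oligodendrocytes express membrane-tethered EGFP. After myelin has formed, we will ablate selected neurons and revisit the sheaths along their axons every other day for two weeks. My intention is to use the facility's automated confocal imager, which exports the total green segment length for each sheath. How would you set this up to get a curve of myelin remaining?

Use two-photon excitation at 920 nm for the entire time course. An abandoned sheath may persist as bright beads on a barely visible thread of membrane, and a confocal total that omits the thread probably undercounts what remains.

Adjust sensitivity in a previously ablated slice until threads rise above background. Measure along beads and threads alike, omitting only vanished tips and truly blank intervals longer than roughly 1.5 µm. Plot this as a percentage of starting length. Support comes from qualitative observations in living cortex, so check affected and healthy sheaths on both systems back to back.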